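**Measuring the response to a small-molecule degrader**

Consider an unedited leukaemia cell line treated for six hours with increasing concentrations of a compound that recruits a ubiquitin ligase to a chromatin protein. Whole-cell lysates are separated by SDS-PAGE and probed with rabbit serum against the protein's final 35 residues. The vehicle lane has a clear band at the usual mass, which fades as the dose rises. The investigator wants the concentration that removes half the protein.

This blot can be quantified by ordinary densitometry. Sera against short tails become suspect when a tag has been genetically fused to that tail. The extension can eliminate an epitope that includes the free carboxyl group, leaving an abundant protein invisible. These cells are unedited, however, so the protein has the same native terminus in every lane, and the vehicle sample shows that the serum recognises it.

Choose a loading amount and exposure within the linear range. Subtract local background from each band and divide by the total protein signal for its lane. At each dose, calculate the fraction lost as 1 − (normalised treated signal / normalised vehicle signal). A dilution series of vehicle lysate establishes the smallest detectable remainder, and empty lanes should be reported as below that limit.

Plot the fraction lost against the logarithm of concentration, fit a dose-response curve, and read off where it crosses 0.5. Repeat with independent cultures to estimate uncertainty, and state the treatment time alongside the result. The existing serum is adequate throughout.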